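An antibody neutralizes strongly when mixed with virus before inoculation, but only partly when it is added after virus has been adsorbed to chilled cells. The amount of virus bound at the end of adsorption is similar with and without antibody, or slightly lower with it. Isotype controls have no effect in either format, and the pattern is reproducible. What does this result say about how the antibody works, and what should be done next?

The antibody probably acts at least partly after initial attachment, since a slight fall in binding cannot explain strong neutralization and it still affects adsorbed virus. It may nevertheless block stable attachment. For viruses that attach in stages, cold binding may mostly report tethering to glycans and miss firmer receptor binding at 37°C.

There are three likely reasons for the weaker effect after adsorption. The epitope may be partly hidden against the cell, the antibody may bind too slowly in the cold to act before entry begins, or it may block a specific receptor while leaving bulk attachment to glycans intact. I would proceed in this order:

1. Measure binding on ice and at 37°C from the same premixes, since how often they disagree is uncertain. For the warm arm, inoculate for 20 minutes, replace with medium containing the same antibody, and fix 100 minutes later. Count all particles per cell, surface and internal. A fall only when warm suggests impaired stable attachment, but check earlier times for degradation.

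2. Confirm that the binding assay can detect a block, using a known attachment inhibitor, cell-free wells and a virus dilution series. Heparin validates only the detection of tethering. Antibody-induced aggregates can keep the signal high despite fewer attachment events.

3. Titrate the antibody in both formats on the same day, matching virus input, washes and exposure time and temperature. Include a premix held at 4°C, since some epitopes are exposed only when warm. A shifted curve suggests slower or weaker binding, whereas a lower plateau suggests a protected fraction.

4. Extend the cold antibody incubation from one hour to two or three. Improved neutralization points to slow binding. Also keep the plates on ice and use chilled washes, because brief warming can let some virus escape.

5. Add antibody at 0, 5, 15, 30 and 60 minutes after warming, alongside inhibitors of known entry steps. This shows when the virus escapes, although escape may simply reflect internalization.

6. Test receptor competition if the receptor is known, then measure internalization and fusion or uncoating with premixed virus, as fractions of cell-associated particles. Normal uptake with failed penetration would place the block late in entry. Attachment and penetration effects can coexist.

If the picture remains unclear, compare Fab with IgG at similar occupancy to test for crosslinking or steric effects, and map the epitope by competition. For now, report that it partly neutralizes adsorbed virus and has little effect on cold binding, with stable attachment at 37°C untested.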